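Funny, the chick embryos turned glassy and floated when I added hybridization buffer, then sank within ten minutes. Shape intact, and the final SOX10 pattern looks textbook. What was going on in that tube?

You were watching the embryos equilibrate with the buffer, which is entirely normal.

- They floated because they were still full of a light, watery wash solution. Hybridization buffer is denser, since it typically contains formamide, concentrated salt and, in HCR recipes, dextran sulfate.
- They turned glassy because the buffer has a higher refractive index than water, closer to that of the tissue's proteins. Less light gets scattered, so you see a mild version of optical clearing.
- They sank once formamide and salt had diffused in and replaced the wash solution, removing their buoyancy. Ten minutes is quite reasonable for small embryos, and older ones take longer.

With intact morphology and a textbook SOX10 pattern, there is nothing to change. Sinking is actually a handy cue: wait until the embryos settle, then replace the buffer with a fresh, prewarmed portion and start timing prehybridization. That keeps carried-over wash from diluting the formamide and altering the stringency.

The main risk at this stage is losing a nearly invisible embryo up the pipette. Hold the tube against a dark background with light from the side, draw off slowly, and leave a little liquid behind. If you collect the removed buffer in a clean dish, you can rescue any embryo that comes along with it.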